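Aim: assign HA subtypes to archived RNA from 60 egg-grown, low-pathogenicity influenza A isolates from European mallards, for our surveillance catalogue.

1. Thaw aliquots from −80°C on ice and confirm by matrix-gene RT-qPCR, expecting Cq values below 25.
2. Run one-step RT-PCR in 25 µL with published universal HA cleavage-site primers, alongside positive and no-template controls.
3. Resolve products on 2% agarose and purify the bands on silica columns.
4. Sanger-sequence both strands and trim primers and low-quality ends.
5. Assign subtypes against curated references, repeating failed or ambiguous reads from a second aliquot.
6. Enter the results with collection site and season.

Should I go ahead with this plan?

A subtype call here rests on the sequence of whichever HA template amplifies best, so let's consider how that could mislead us. If an aliquot contained no usable influenza RNA, the matrix assay would fail. A stray band from egg material would not match HA references, and reagent contamination should appear in the no-template control. We are therefore unlikely to obtain a convincing subtype from nothing.

Could a real HA be missed? Universal primers do not match every lineage equally, but egg-grown isolates with Cq values below 25 offer plenty of template, and a short amplicon tolerates some degradation. A serious mismatch would give us a matrix-positive sample with no HA read. That might persist in the second aliquot, but it would leave a visible gap rather than a wrong assignment.

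Is the fragment informative enough? Low-pathogenicity viruses can share similar cleavage motifs, but we are comparing the surrounding nucleotide sequence too. That generally separates even related subtypes, and European mallard viruses are well represented in reference collections. A few substitutions acquired in eggs would not turn one subtype into another.

Mixed infection is the most credible concern, because mallards can carry several subtypes and egg passage may preserve more than one. Comparable amounts of two products would give overlapping Sanger peaks, which reading both strands and repeating ambiguous results should expose. A minor or poorly amplified virus could go unseen, but the subtype we call would still be present. That is adequate for cataloguing isolates, since the aim does not require finding every virus in the original bird.

I would go ahead as planned. The likely failures should show up in checks you already have, and I am fairly confident that the remaining risk of assigning a wrong subtype is low.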